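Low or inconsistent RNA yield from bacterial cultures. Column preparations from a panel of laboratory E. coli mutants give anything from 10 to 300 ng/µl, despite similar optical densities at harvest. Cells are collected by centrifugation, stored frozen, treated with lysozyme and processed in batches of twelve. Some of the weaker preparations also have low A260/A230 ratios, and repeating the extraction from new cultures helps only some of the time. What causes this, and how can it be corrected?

The likeliest cause is uneven lysis, with variable pellet loss or handling delays adding to it. Low A260/A230 often follows from low yield, because trace guanidine dominates in dilute samples.

1. Lysis may be incomplete. Remove all medium, resuspend completely in 100 µl TE with fresh lysozyme at 1 mg/ml, and incubate for 5 to 10 minutes. Vortex hard in lysis buffer before adding ethanol.
2. Cell input may be wrong. Harvest about 5 × 10⁸ cells at OD600 0.4 to 0.6, and check that pellets survive decanting. Mucoid mutants pellet loosely and can clog columns, so spin them harder and load half as much. Check that the supernatant is clear too, because cells with anchored colanic acid capsule can stay suspended even if their colonies look barely mucoid. If it stays cloudy, extract directly from whole culture with hot phenol.
3. RNA may degrade during handling. Stabilise cultures with RNAprotect or cold ethanol/phenol stop solution, store pellets at −80°C, and thaw only six at a time.
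4. Recovery may be poor. Add an extra ethanol-based wash and a two-minute dry spin to remove salt, then let the elution water stand for two minutes.

To distinguish these, extract triplicate pellets from one good and one poor strain in random order, quantify by fluorescence, and run a gel. Scatter within triplicates indicates handling, a consistently weak strain suggests lysis or capsule, and smeared rRNA indicates degradation.

For persistently difficult strains, use hot phenol or bead beating in TRIzol, followed by column cleanup, and apply that method to the whole panel.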